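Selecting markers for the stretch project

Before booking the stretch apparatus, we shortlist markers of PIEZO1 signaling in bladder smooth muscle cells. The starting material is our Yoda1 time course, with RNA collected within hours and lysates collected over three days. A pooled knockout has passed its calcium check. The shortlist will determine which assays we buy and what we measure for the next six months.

These data arise on different timescales: calcium enters within minutes, while proteins accumulate through days of drug exposure, possibly by several routes. Removing PIEZO1 often removes the late effects too, but experience across labs is uneven, so verify each candidate here.

1. Repeat the time course in knockout and scrambled-guide cells, with several doses and matched vehicles, on three independent occasions. Separate vehicles keep baseline differences from looking like drug effects.
2. Confirm calcium loss at each passage and the highest dose, because pools can drift.
3. For each marker, divide log(Yoda1/vehicle) in the knockout by log(Yoda1/vehicle) in controls, and attach an interval. This is the deciding step, because a suppressed early transcript cannot vouch for a late protein.
4. Shortlist strong responders with ratios near zero, then confirm with siRNA. Weak responders give unstable ratios.
5. Hold persistent markers for testing in validated null clones. Functional cells in a pool can mimic off-target activity.
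6. Include the knockout in the stretch pilot, because dependence under Yoda1 may not carry over to mechanical activation.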